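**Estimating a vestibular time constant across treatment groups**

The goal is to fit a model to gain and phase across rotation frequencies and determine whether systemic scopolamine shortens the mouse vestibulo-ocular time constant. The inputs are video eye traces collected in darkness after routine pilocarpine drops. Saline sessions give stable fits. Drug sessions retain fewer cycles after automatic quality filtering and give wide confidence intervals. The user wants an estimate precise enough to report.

**Likely cause:** Scopolamine blocks pilocarpine's muscarinic target, leaving pupils too wide to follow. Inspect the rejected frames, because refitting cannot restore missing eye positions.

**Remedy:** If the pupils are oversized, record again with pilocarpine plus brimonidine 0.2%/timolol 0.5%. Brimonidine suppresses adrenergic drive to the dilator, whereas more pilocarpine merely competes with the blocker. Repeat baselines and saline sessions with identical drops so that their effects do not enter the fitted group difference. Evidence for the combination is informal, so verify tracking in a few drug-treated mice first. Keep well-tracked cycles even when gain is low.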